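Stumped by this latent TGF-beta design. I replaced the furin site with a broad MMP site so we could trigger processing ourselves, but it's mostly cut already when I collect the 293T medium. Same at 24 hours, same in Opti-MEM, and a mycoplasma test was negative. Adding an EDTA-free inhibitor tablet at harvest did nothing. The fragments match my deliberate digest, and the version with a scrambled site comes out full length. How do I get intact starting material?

293T cells make their own MMPs, which most likely cut your site during culture, so harvest is too late to intervene, and EDTA-free tablets generally miss metalloproteases anyway. Add 10 to 25 µM GM6001 or about 10 µM marimastat from transfection, refresh daily, and harvest at 48 hours into 5 mM EDTA (omit this for nickel purification). Purify cold, then remove inhibitors and restore calcium before digesting.

Expect only partial protection. For fully intact material, try 293T lacking MMP-2, -11, -15, -16 and -17 (several weeks to make). Rescue varies between labs and constructs, so check by blot.

Check the new junctions for a leftover furin-like motif too, and test a parallel well with 25 µM decanoyl-RVKR-CMK. If that rescues it on a reducing blot, remove the motif. If cutting persists, use a more selective MMP site, or TEV if any trigger will do.

Cutting here normally leaves TGF-beta latent within its prodomain, so include an acid-activated control when measuring activity.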